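A volunteer steering an unfamiliar cursor misses widely at first, usually in the same direction. Later come small misses and routine corrections. Fit one correction rate to the entire session, and those opening errors pull it too low. Combining unlike contributions can leave a figure that describes neither well.

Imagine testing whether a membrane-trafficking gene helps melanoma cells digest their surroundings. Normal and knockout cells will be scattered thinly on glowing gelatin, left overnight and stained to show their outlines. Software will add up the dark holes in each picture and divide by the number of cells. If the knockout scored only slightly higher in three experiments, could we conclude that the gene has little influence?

The software would be combining unlike contributions too: holes under cells, and holes in the open ground between them. If the first kind were plentiful and little changed, they would overwhelm the second much as the opening misses overwhelm later corrections. A large, specific effect would be written up as a small, general one. The cursor data can be trimmed to the settled trials, but here both parts matter and both must be kept.

So the conclusion would be premature. Degradation away from cells can shift much more than degradation beneath them, probably because cells dispatch protein-cutting enzymes in tiny vesicles. Use the outlines to sort the holes. Divide those underneath by the number of degrading cells, and the rest by the cell-free area, keeping density and timing equal. Then film both lines on the same gelatin, since distant holes might mark places a cell has visited. If the line with more is no faster, extra travel becomes an unlikely explanation.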